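Fewer visible organoids seems to mean fewer progenitors, but that reading can be wrong. Among single mammary cells grown in gel, some progenitors produce clones too small to notice. Replating the apparently empty wells exposes them, and a supposed difference in frequency can prove to be one of clone size.

Likewise, a mutation missing from one fertile maize plant seems to be excluded as the cause of its family's restored fertility. That plant may carry a new restoring mutation in another gene, however, so demanding the candidate in every descendant can discard the true cause.

In each case, a negative verdict comes from a requirement that real positives need not satisfy.

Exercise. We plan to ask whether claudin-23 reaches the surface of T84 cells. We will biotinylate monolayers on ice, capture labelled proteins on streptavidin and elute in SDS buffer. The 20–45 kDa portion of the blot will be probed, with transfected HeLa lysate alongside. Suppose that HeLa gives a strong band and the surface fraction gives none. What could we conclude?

Solution. We could conclude only that the antibody works and that the eluate has no detectable claudin-23 in that size range. The mass window acts like the visibility limit or the demand for perfect inheritance, and the unprobed membrane holds the untested rejects. Transfected claudin-23 runs near 32 kDa, but the native T84 protein runs near 130 kDa, probably as an SDS-stable oligomer. Surface protein could thus be wrongly declared intracellular.

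A transfected control does not show where endogenous protein will migrate. Repeat the blot with input and eluate, imaging complete lanes from 15 to 250 kDa. Process two independent knockdowns and a non-silencing control identically, since the effect of sample preparation on the high band is unknown. First find the bands that both knockdowns diminish in the input, and then look for knockdown-sensitive signal at any height in the eluate.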